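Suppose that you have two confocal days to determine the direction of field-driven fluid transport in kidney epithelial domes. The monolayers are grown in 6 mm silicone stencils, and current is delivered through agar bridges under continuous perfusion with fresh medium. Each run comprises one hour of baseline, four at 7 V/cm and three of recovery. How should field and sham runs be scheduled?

Electrode products might seem the chief hazard, but the bridges and fresh medium keep them from the cells. Notice instead that the object being measured is continuous with a much larger tissue, which receives the same stimulus. A cavity's volume reports transport only while its boundary holds. If the surrounding tissue begins to travel, the cavity may empty even as fluid is driven in.

A field of this strength makes kidney monolayers migrate collectively, a response called electrotaxis, and their domes deflate, probably through mechanical failure at the rim. Because a dome's basal surface faces inward, either order of the two runs would suggest basal-to-apical transport. With migration stalled, however, domes inflate, as do cysts of the opposite polarity. Transport appears to be inward in both, although the dome evidence rests on one cell line and one inhibitor. The booking must therefore grow to include stalled tissue.

Reserve a preliminary session to titrate the PI3K inhibitor LY294002 on flat monolayers at 7 V/cm. Aim for near-zero velocity along the field, expecting about 25 µM to stall the cells and 50 µM to reverse them. Then schedule four conditions per replicate: field and sham, each with and without inhibitor. Remove the stencils, which can absorb the drug, allow an extra hour for preincubation, and maintain the concentration during perfusion. Image each dome with its surroundings at least every ten minutes. Finally, set a speed cutoff from sham motion, blind to volume, and compare the stimulated domes that pass it with drug-treated shams that also pass.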